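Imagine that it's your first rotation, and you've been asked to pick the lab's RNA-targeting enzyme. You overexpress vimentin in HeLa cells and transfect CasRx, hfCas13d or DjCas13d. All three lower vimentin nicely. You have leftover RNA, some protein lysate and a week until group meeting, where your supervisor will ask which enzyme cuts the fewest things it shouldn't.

Most of you would run that RNA on a gel, because CasRx famously leaves two fragments below 28S. But those bands may just reflect what CasRx and its descendants like to cut. DjCas13d can give you a beautiful lane while hundreds of genes go astray. Meanwhile hfCas13d, usually the cleaner enzyme, sometimes gives you the bands. Could you at least throw out anything that fragments rRNA? No, because you might throw out your winner. Nor will the lysate rescue you, since the enzyme's own disappearance is unreliable too.

Spend your week watching an innocent bystander. Give every enzyme the same backbone with mCherry, which you aren't targeting. Set up four wells with the vimentin guide and four with a non-targeting guide. Two days later, photograph them at one exposure, subtract background, and divide targeting by non-targeting for each enzyme. At similar knockdown, the ratio closest to one wins, provided the gap exceeds replicate noise.

Agreement with RNA-seq rests on limited work with overexpressed targets, so sequence when the call is close.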